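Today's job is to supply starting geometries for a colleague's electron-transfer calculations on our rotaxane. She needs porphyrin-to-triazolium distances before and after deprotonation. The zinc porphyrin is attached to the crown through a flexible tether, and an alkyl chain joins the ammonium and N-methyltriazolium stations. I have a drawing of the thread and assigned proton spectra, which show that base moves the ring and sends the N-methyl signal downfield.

That methyl matters, since without porphyrin it would move upfield. A downfield change around 0.6 ppm suggests that the dication folds more tightly, letting the porphyrin shield the free triazolium until shuttling separates them. Extended models could put my distances in the wrong order.

I will search both states repeatedly with CREST, retain closed, half-open and open conformers, and rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation). She gets distances with populations from exp(−ΔG/RT). Folding remains an inference, so I will first check that the populated structures explain the methyl shift.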